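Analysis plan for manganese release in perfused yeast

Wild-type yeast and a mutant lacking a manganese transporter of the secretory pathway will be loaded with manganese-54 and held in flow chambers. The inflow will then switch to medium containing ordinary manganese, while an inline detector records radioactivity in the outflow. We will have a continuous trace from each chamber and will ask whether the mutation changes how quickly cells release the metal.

Set the inflowing manganese against each strain's own tolerance, starting near a tenth of the concentration that halves its growth and testing several doses. Measure total cellular manganese by ICP-MS in matched chambers before and after perfusion. Flow removes released tracer, but it also keeps delivering metal, which can inhibit sensitive cells and dilute their label. A richer inflow can therefore slow tracer release. If release slows as total manganese soars, compare strains at a lower dose. The supporting evidence comes from bacterial zinc, so these checks must establish whether yeast behaves similarly.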